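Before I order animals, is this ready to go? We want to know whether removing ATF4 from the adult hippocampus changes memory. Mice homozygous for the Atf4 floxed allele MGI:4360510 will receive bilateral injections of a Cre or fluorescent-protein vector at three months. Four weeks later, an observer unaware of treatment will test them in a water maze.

Notice that nobody in this experiment has an untouched gene. Whenever the baseline already contains some of the intervention, the comparison measures only the remainder. Immune cells in supposedly uniform attractant, for instance, can still drift outward from a gel, possibly along a residual gradient, so subtracting their movement undersells real guidance.

Your hidden intervention is the loxP cassette. In this allele it disrupts the first splice donor, and homozygotes are reported to be ATF4-deficient without Cre. Hippocampus is probably affected too, though direct evidence is lacking. Equal maze scores could then persuade you, wrongly, that ATF4 is irrelevant.

Hold the order, and request DNA and tissue. Sequence the insertion junctions, and arrange a comparison of thapsigargin-treated hippocampal cultures from Cre-negative homozygotes and wild-type littermates. Treat the allele as null unless ATF4 induction proves otherwise. Adding wild types to the maze cannot make a lifelong deficiency adult-specific, so for a null, use another validated allele or local knockdown.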